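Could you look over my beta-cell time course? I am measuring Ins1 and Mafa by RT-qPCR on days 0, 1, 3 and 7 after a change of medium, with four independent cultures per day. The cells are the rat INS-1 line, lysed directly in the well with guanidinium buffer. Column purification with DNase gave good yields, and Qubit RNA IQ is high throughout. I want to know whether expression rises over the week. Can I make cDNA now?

Yes, go ahead. A high IQ can mislead in RNase-rich material such as pancreas or freshly isolated islets, where badly degraded RNA may score acceptably and then amplify poorly. Neonatal pig islets, for instance, are presumed degraded on days 0 and 1 until electrophoresis shows otherwise, probably because they still carry acinar cells. As those cells disappear, improving RNA can resemble rising expression.

Your cultures are INS-1 cells, so they contain no acinar tissue on any day, and lysis in guanidinium promptly inactivates their own RNases. The ordinary workflow fits.

1. Reverse transcribe equal amounts of RNA, handling all time points in one batch.
2. Include no-template and no-reverse-transcriptase controls, and confirm primer efficiency and specificity.
3. Check that two or more reference genes hold steady over the week.
4. Normalize Ins1 and Mafa to those genes and express each relative to day 0, treating the independent cultures as your replicates.

In your methods, say that quality was screened by IQ and that integrity was not confirmed by electrophoresis. If the controls behave, read a consistent rise as increased expression.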